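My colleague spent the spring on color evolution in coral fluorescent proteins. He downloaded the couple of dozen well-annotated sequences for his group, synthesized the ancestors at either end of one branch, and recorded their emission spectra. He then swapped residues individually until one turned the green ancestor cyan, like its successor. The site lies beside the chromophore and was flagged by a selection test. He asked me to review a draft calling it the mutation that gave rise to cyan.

Submitted now, the draft could credit the origin of cyan to a mutation that appeared long afterward. When a few sampled descendants have each acquired a residue independently, reconstruction may assign it to their common ancestor. Such a residue could easily change the color, touch the chromophore and show positive selection, so none of those observations dates it.

I asked him chiefly for broader sampling. He should search coral transcriptomes, fill in the earliest splits within each descendant group, and include close outside relatives. After estimating the tree and both ancestors again, he should relist the substitutions, examine support for the residue at both nodes, and count its gains. Absence from the early splits, with presence in scattered younger clades, would point to convergence. Rerunning on subsets will show whether the answer has stabilized.

He should then measure the resulting candidates, alone and combined, in the rebuilt older protein. His original choice may hold, as the frequency of this error is unknown. Meanwhile, the draft should say that it suffices for cyan emission and that its timing is provisional.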